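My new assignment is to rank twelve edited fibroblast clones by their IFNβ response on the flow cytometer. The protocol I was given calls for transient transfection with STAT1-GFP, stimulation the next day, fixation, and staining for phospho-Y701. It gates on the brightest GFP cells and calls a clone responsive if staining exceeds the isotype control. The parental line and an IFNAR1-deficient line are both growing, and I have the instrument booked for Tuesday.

A quick run could label a dead pathway as responsive. The brightest cells hold the most STAT1, and surplus STAT1 can carry phospho-Y701 with no input from the type I receptor. An isotype control would miss this because the staining is specific.

I will base the ranking on untransfected cells stained for their own phospho-Y701 and total STAT1. Every line gets a resting tube and a stimulated tube. Using background-corrected medians, I will take phospho over total, then stimulated over resting. The receptor-deficient line should sit near one and the parent well above it.

Before anyone uses the GFP version, I will pilot it in those two lines, with and without cytokine, alongside GFP-only controls. Resting signal that increases with STAT1-GFP brightness despite receptor loss would implicate overexpression. Signal from GFP alone, confined to the parent, would implicate secreted interferon.

What little is known comes from blots, and some labs see no such background, for unclear reasons. Less DNA or a dim gate might help, but my pilot would have to show that.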